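A total overstates any one component when others contribute to it. In maize leaves given isotopically labelled carbon dioxide, the final labelled share of the metabolite malate exceeds the share active in photosynthesis, probably because unrelated pools gradually acquire label as well.

Similarly, the weight of a commercial histone powder traditionally called H3 exaggerates the amount of that protein, since related histones are purified with it and can make up most of the bottle. Neither error shrinks with repetition.

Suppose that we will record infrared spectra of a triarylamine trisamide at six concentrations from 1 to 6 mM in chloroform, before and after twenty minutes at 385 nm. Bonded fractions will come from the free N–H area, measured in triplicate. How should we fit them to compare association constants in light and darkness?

The fit would inherit the assumption that one process accounts for the entire measured change. Like the slow malate or the extra histones, oxidised species enlarge that change. Radical cations at a few percent influence the spectra of several times as many molecules, apparently in mixed-valence aggregates, so the fit could show stronger association where there is none. Their reach also rules out simply subtracting them.

Do not extract a constant from the irradiated fractions. Tabulate them as upper bounds, and fit the dark values only if they have equilibrated. Exclude the oxidation bands near 3200 and 1566 cm⁻¹ from any bonded-amide integral. Conclude that light promotes assembly only where 3290 and 1655 cm⁻¹ absorption rises above age-matched dark controls and a structural measurement concurs.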